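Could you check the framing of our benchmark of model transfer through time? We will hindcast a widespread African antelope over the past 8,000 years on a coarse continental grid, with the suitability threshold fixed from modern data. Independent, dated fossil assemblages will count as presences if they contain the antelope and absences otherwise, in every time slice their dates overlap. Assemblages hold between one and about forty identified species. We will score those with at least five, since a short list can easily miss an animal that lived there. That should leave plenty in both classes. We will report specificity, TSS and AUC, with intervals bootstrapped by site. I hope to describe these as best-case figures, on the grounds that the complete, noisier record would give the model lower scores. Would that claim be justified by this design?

Your threshold comes from modern data and your fossils are independent, so you are not tuning the model to its test. Bootstrapping by site also deals sensibly with repeated appearances of one assemblage. Counting it in every overlapping slice introduces some dating error, but that affects both the filtered and complete records, and gives no assurance about which scores higher.

The claim depends on what happens when the short lists are put back. You are right that they can miss an antelope that was present. Where the model correctly predicts suitable habitat, those false absences lower specificity. But where do the short lists come from? Length reflects preservation and collecting effort, and also how many species lived there. In Africa, species-poor assemblages may be concentrated in deserts, or in forests where bone preserves badly. Your antelope may really have been absent from such places, and the model may reject them easily.

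In that case, the filter removes some of the model's easiest successes. Suppose you retain 100 absences and correctly predict 60. If the excluded lists supply another 100, of which 85 fall in cells predicted unsuitable, specificity rises from 60% to 72.5% in the complete record. With sensitivity unchanged, TSS rises by 0.125, and AUC would probably rise too, because those absences rank below most presences. These numbers are only illustrative, but they show that less reliable records can yield better scores. Meanwhile, a list of five species can still miss the antelope, so your retained set may itself understate performance.

I cannot tell which effect dominates in your record, but I am confident that this design does not justify calling the figures best-case. Keep the five-species analysis and describe it as performance on assemblages with at least five identified species. Then score the complete record with the same model and threshold, and report the two together. That requires no new data and shows directly which way the filter moves the scores, although neither result would be an upper bound.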